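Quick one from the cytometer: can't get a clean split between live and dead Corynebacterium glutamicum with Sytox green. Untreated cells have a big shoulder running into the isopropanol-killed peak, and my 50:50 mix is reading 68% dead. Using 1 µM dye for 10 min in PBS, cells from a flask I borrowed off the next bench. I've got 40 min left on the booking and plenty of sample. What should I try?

My best bet is too much dye on an old or stressed culture. If the mix really is 50:50, about 36% of your untreated cells are scoring dead.

Stain untreated, killed and mixed cells in parallel with 30, 100 and 300 nM Sytox for 5 minutes, at about a million cells per ml. Use filtered 0.9% saline if handy, since Sytox does better without phosphate. Wash the killed cells twice before mixing, as leftover isopropanol can damage the live half, and include an exponential culture if anyone has one.

While they stain, gate singlets on scatter height versus area in your existing data, because one dead cell makes a whole pair or clump positive. Check that the killed peak is on scale, too.

If the shoulder shrinks with less dye, take the concentration with the widest gap and gate in the valley. If it sits at high scatter, vortex harder and tighten the singlet gate. If it survives both, the flask probably contains damaged cells, so come back with your own culture at OD 1 to 2.

Before your booking ends, record each suspension alone at the same flow rate and compare event rates. Unequal cell numbers could explain some of that 68%.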